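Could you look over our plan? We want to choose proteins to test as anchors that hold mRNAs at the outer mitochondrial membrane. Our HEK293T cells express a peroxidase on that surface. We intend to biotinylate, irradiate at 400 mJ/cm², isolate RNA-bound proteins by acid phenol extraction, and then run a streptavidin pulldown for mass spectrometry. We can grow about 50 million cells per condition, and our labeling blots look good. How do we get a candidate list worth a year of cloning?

Change the crosslinker to mild formaldehyde. Two enrichments in series leave little material, and UV supplies much less protein at the outset, probably because most bound molecules never become linked. A real anchor could fall below detection and never get cloned.

1. Complete the peroxidase labeling first, since fixing beforehand degrades spatial specificity.
2. Treat the cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature. Quench for 5 minutes with 125 mM glycine.
3. Lyse each sample in 1 mL TRIzol, add 200 µL chloroform, spin, and retain the interphase. Repeat this separation twice.
4. Precipitate with methanol. Dissolve the pellet in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat for 20 minutes at 95 °C.
5. Once it is cool, add 2 µg RNase A/T1 for two hours at 37 °C, then 2 µg more overnight.
6. Separate once more, precipitate protein from the organic phase, and redissolve it for your streptavidin pulldown.

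Before committing your cultures, blot matched fractions from formaldehyde, UV, uncrosslinked and no-RNase samples. This will show how large your gain is. SRSF1 and hnRNP C should need RNase to appear, whereas histone H3 and actin should stay out. Keep the dose as written, because purity has been checked only with a small marker panel and is not established for stronger fixation.

In the analysis, use reference protein lists to set the cutoff where the true-positive rate minus the false-positive rate is greatest. Discard glycoproteins, which reach the interphase without RNA. Filter gently against the uncrosslinked control, as proteins with RNA recognition motifs can appear there too.

Finally, retest your best candidates with UV before you build the constructs. Formaldehyde may capture a protein that merely sits beside the true RNA binder, and your anchoring model needs that distinction.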